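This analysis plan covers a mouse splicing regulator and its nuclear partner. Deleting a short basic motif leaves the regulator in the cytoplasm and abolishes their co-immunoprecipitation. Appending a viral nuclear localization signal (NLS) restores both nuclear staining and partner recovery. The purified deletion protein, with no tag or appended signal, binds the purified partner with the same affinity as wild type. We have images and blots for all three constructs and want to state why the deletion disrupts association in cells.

We will interpret the rescue in the usual way, as support for an import defect.

That reading is unsafe when every construct that associates carries a basic motif, either native or appended. The added NLS might then be replacing the deleted motif in binding, and we would need point mutants of the native motif that remain nuclear. Here, however, the purified deletion protein binds normally with neither motif present. There is no missing affinity for the added signal to supply, so those mutants are unnecessary.

For each construct, we will measure the ratio of nuclear to cytoplasmic fluorescence. We will then check that partner levels are comparable in the inputs and that the control immunoprecipitation is clean. Partner recovery will be normalized to the amount of regulator precipitated and compared with wild type across independent transfections.

If these measurements confirm the rescue, we will report that the motif is needed for import and is dispensable for binding this partner under the conditions tested, citing the rescue and the affinity measurement together.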